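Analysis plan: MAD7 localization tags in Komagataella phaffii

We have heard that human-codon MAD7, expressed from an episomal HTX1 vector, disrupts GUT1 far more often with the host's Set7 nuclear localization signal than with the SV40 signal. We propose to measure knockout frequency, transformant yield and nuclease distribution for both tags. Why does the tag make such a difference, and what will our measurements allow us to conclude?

The advantage holds across human codon optimizations, but its cause is unsettled. Set7 may keep nuclear MAD7 below toxic levels, or it may improve nuclear import or stability. Knockout counts alone cannot separate these possibilities.

**Fixed factors.** Both plasmids will carry an exact copy of one validated human-codon sequence, differing only in the C-terminal tag. This matters because editing with Set7 ranges from about a fifth to nine-tenths of colonies, depending on the optimization. They will share Inscripta's E. coli scaffold and a proven GUT1 guide.

**Primary outcome.** We will transform 100 ng of each in parallel and score about 40 random colonies apiece for poor growth on 1% glycerol minimal plates with normal growth on YPD. We expect few or no SV40 mutants.

**Secondary outcomes.** Less nuclear MAD7 and better cell recovery with Set7 would favor the toxicity explanation. More nuclear or total MAD7 would favor import or stability. We will report either pattern as suggestive.

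**Decision.** If Set7 edits far better, we will adopt it whether or not the mechanism becomes clear.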